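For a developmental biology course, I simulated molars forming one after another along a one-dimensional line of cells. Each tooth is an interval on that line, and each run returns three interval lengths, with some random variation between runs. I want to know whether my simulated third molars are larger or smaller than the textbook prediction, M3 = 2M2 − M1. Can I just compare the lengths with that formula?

Yes, use the lengths. Calculate D = (M3 − 2M2 + M1)/M1 for each run and bootstrap a 95% interval for the mean. An interval wholly above zero means larger than predicted, one wholly below means smaller, and one spanning zero leaves the direction unresolved.

With real crowns, you would analyze area alongside length, because widths can change differently along the row and reverse the verdict. Your teeth are intervals on a line, so they have no width to do that. Length fully describes their size, and one analysis answers your question about the simulation.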